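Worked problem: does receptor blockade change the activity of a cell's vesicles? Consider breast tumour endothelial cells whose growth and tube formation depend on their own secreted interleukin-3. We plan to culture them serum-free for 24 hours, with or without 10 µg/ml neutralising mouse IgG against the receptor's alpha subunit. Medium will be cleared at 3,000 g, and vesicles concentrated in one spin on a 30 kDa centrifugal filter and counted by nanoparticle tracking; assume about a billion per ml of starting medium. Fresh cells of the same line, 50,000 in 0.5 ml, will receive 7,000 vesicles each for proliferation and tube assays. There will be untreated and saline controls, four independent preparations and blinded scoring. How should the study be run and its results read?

The quantity sought is activity per vesicle, so everything travelling with the vesicles needs following. The treated medium starts with 10 µg/ml IgG. Receptors on cells and vesicles can bind only a small fraction, leaving nearly all of it free. The 3,000 g spin removes cells and large debris but leaves the antibody in solution. At about 150 kDa, IgG is then retained by the 30 kDa filter and concentrated alongside the vesicles. Nanoparticle tracking does not see individual IgG molecules, so the count gives no warning.

Each well receives 50,000 × 7,000, or 3.5 × 10⁸ vesicles, equivalent to 0.35 ml of starting medium. That volume held 3.5 µg of antibody, giving roughly 7 µg/ml in the 0.5 ml well. This is about 70% of the original blocking dose, applied to cells that depend on the same receptor. Vesicles lost on the membrane, or reduced release after blockade, would raise the antibody delivered per vesicle further.

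Antibody bound to vesicles is minor by comparison. Even a generous hundred molecules per vesicle amounts to roughly 9 ng per well. Secreted interleukin-3 lies near the filter cut-off and may also be partly retained, which could make control preparations look stimulatory.

As planned, the treated preparation will probably reduce proliferation and tube formation through direct receptor blockade, whether or not the vesicles have changed. Untreated and saline controls cannot distinguish these explanations. The vesicles should instead be separated from soluble protein by size-exclusion chromatography, recounted, and checked for residual mouse IgG. The decisive control is untreated conditioned medium spiked with antibody after harvest and purified identically, which also covers vesicle-bound antibody. Isotype-treated donors and antibody-containing cell-free medium processed in parallel complete the comparison. Only a difference between purified vesicles from blocked cells and the spiked control supports a change in vesicle activity.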